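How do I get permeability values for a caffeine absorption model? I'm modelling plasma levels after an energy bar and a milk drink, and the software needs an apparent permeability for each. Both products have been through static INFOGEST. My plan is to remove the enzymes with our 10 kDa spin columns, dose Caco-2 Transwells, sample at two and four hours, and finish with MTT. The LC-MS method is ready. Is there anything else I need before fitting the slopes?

You need evidence that the monolayers stayed tight. Digestive enzymes weigh roughly 24–57 kDa, so your columns sound adequate, but their filtrate sharply lowers transepithelial electrical resistance (TEER) at 1:10. MTT usually misses this because it reports metabolism. Any leak would enter your slopes and then your model.

Switch to 3 kDa, which generally keeps the barrier intact at 1:10. It may hold back small bile micelles and active enzyme fragments, but that explanation is untested.

1. Digest water in parallel and treat it exactly like the products.
2. After the intestinal phase, centrifuge for 10 minutes at 4,500 × g and 4°C.
3. Run the supernatant through a 3 kDa membrane for 60 minutes at 4,000 × g and 4°C.
4. Measure caffeine on both sides of that step. Protein-bound or micelle-borne compounds can be lost, making this approach unsuitable for them.
5. Pass the filtrate through 0.22 µm and keep it at −80°C.
6. Dilute 1:10 in serum-free, phenol red-free DMEM and dose washed monolayers. If you substitute a simpler buffer, especially a low-calcium one, revalidate the barrier.
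7. Read TEER immediately before and after exposure. Include medium-only wells, since washing itself disturbs resistance.
8. Calculate normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Fit slopes only where normalized TEER and viability both reach 80% of control. Pilot both times, because passing at four hours doesn't guarantee passing at two. If the water digest fails, suspect leftover digestive fluid components. If only a product fails, suspect its ingredients. Either calls for more dilution.

Use 1:5 only if that particular product passes. Centrifuging or snap-freezing alone needs around 1:40, which costs signal, and acidifying adds nothing to ultrafiltration.

The evidence is thin and other labs report mixed outcomes, so let your pilot decide. Very fatty or polyphenol-rich products need their own validation.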